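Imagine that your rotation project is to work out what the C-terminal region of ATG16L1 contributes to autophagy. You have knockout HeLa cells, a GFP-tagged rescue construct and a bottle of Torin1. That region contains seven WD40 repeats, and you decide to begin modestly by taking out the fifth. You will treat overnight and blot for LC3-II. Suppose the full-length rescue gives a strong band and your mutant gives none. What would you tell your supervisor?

Most of you would say that repeat 5 is required. But in these cells, taking out one repeat essentially abolishes canonical lipidation, and taking out all seven permits it. The repeats fold together into a closed propeller, and a broken one may misfold or interfere with the rest of the protein. Your modest deletion is the harsher one.

So you build stable lines with full-length, repeat-deleted and whole-domain-deleted ATG16L1, and you keep the parental and knockout cells beside them. Different labs get different results here, which is why you check the pattern in your own lines.

Now, would an overnight band prove that the domain does nothing? No. Without the domain, induced autophagy runs hours late and resting protein turnover falls, even though Torin1 still stimulates degradation. You therefore blot LC3-II and p62 after 0, 1, 3, 6, 12 and 24 hours in 1 μM Torin1, and you measure long-lived protein degradation in untreated cells.

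You should see the domainless protein lipidate, slowly. When it does, tell your supervisor that the blank lane does not establish a requirement for repeat 5, and report the domain deletion's timing and turnover.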